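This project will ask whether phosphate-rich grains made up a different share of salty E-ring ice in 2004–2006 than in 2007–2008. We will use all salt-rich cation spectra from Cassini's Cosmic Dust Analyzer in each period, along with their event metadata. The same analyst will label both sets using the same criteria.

**Rationale.** Over these years, recognized phosphate-rich spectra occur mostly in impact-triggered recordings, and including the ion-triggered majority cuts their share nearly threefold. A change in the mix of trigger modes could therefore resemble a change in the ring.

**Classification.** We will require peaks at 125, 165 and 187 u (±1 u), plus 63 u and, where recorded, 23 u. Spectra triggered by Na⁺ will be calibrated without the 23 u line. Counts will be tabulated by period, subtype and trigger mode.

**Estimates.** For each period, we will report the impact-triggered fraction of the class and two phosphate-rich shares, one among all salt-rich spectra and one among impact-triggered salt-rich spectra only. Each share p, based on n spectra, will carry the standard error √[p(1−p)/n]. The error on a difference between periods will be √(SE₁² + SE₂²).

**Decision rule.** As neither denominator is known to be the better one, both comparisons will be presented. We will claim a change between periods only if both support it in the same direction.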